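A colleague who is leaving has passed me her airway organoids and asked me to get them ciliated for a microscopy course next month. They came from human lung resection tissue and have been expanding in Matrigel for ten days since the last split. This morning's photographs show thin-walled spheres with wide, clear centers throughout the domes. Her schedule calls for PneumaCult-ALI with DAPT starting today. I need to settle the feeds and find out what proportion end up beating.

A hasty count of the liveliest spheres would overstate how well the culture had differentiated, so I will score every organoid in fields chosen beforehand.

Is there any reason to delay today's switch? Direct differentiation can disappoint with nasal swab organoids, which tend to be solid and probably lack space for inward-pointing cilia. Those may benefit from four days in growth-factor-free basal medium to open a cavity, although the evidence is thin, varies between labs and needs a side-by-side check. Mine came from lung and already have wide lumens. There is nothing to open, so her schedule stands.

Today they get complete PneumaCult-ALI, with its supplements, heparin and hydrocortisone, and 10 µM DAPT. I will replace it every two days and watch the inner borders at about 400× as they mature. Once beating is established, I will score all domes on one fixed day and divide the number beating by the total examined. A spare dome stained for acetylated tubulin will confirm that cilia line the cavities.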